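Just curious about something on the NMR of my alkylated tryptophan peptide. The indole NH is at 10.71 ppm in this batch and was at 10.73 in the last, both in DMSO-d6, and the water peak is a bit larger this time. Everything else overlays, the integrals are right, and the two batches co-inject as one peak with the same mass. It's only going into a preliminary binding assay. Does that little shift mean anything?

No, a 0.02 ppm shift in an indole NH is ordinary variation between samples. That proton hydrogen bonds to DMSO, so its position is more sensitive to conditions than those of the CH signals. Any of these could account for it:

- The water content differs, as your larger water peak shows, and this slightly changes the hydrogen bonding. DMSO-d6 picks up moisture readily, so the water may not even have come from your peptide.
- The probe may have been a little warmer, which moves NH signals upfield by a few thousandths of a ppm per degree.
- The concentration or the amount of residual acid from purification may differ slightly.

A real structural change, such as alkylation at a different position, would alter the aromatic pattern or remove the NH altogether. With everything else overlaying, correct integrals, the same mass and a single peak on co-injection, you have good evidence that the batches are the same compound.

Go ahead with the binding assay without any further characterisation. When you make up the stock, bear in mind that freeze-dried peptides carry water and often counterions, so weighing tends to overestimate the concentration. That's fine for a preliminary result, and preparing both batches the same way will help keep them comparable.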